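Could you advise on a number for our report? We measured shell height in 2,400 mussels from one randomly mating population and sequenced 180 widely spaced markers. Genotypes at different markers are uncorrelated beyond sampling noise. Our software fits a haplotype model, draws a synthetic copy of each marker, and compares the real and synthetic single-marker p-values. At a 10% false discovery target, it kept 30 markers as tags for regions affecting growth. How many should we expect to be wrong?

Report roughly three false tags, from 0.10 × 30, and keep your present analysis.

Your synthetic markers are hidden Markov model knockoffs. When these are paired with marginal p-values in densely sequenced regions, the false discovery rate can exceed its target, for common and rare variants alike. The likely reason is that a null variant borrows signal from correlated causal variants, while its knockoff reproduces those correlations too weakly and borrows less. The real variant then wins too often.

Your markers are uncorrelated with one another, so there is no correlation between markers for the generator to lose. A null marker and its copy compete on equal terms, and changing generators would address nothing here.

Make the routine confirmation that the copies match the real genotype frequencies and went through the same test with the same covariates. Then list the 30 markers with the 10% target. Explain that three is a rough guide, because the target concerns an average over repeated experiments, and that each marker tags a region without necessarily being causal.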